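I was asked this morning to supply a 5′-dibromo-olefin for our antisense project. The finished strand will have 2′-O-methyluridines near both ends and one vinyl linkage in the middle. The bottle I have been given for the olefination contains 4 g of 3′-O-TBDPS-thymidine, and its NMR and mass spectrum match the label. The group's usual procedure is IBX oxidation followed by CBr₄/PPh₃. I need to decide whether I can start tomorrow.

I remember that this sequence can go badly when the nucleoside being oxidized is 2′-O-methyluridine or 2′-fluorouridine. Those can end up as intractable polar material, perhaps because the 2′-substituent brings the aldehyde within reach of the uracil, and they call for N3 benzoylation beforehand. My bottle holds thymidine, which goes through with its base unprotected. The methylated uridines only arrive during strand assembly and will never be in this flask. Extra protection would just cost me steps and material, so I will start tomorrow with the usual procedure.

I will heat the alcohol with 2.5 equivalents of IBX in acetonitrile for two hours, using an 85 °C bath and a shield, then chill, filter and coevaporate with dry acetonitrile. Meanwhile, 2 equivalents of CBr₄ and 4 of PPh₃ get 30 minutes together in dichloromethane at 0 °C. The aldehyde goes in dropwise and stirs for two hours at room temperature. After aqueous workup, I will precipitate the phosphine oxide in cold ether, run a column, and look for the 1:2:1 dibromide pattern.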